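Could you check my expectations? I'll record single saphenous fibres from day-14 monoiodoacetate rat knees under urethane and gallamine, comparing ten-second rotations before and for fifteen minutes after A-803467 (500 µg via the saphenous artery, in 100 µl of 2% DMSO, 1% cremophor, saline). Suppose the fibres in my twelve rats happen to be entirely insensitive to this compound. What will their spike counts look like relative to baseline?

If the compound does nothing, that leaves the injection and the repeated rotations. Could the vehicle shift firing by itself? You're giving only 2 µl of DMSO and 1 µl of cremophor, already dilute, in a single bolus that blood flow quickly dilutes further and clears. Appreciable effects on conduction generally need stronger or longer exposure, so I wouldn't expect a shift here. Day-14 sensitisation won't change over fifteen minutes, and identical, spaced rotations usually evoke reproducible responses. Individual fibres will wander up or down between trials, but across your twelve rats, spike counts should stay at about 100% of baseline throughout.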